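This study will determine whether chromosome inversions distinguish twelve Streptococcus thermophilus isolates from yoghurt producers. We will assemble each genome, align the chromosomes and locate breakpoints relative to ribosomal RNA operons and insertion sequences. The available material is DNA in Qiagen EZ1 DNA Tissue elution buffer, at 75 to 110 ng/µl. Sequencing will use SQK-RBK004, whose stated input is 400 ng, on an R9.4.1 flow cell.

Inversion calls depend on assemblies that cross repeats, so library yield comes first. Each reaction will receive 2 µl of extract plus 5.5 µl of nuclease-free water, without cleanup. This supplies 150 to 220 ng, and closure is achievable from approximately 125 ng. Supplying 400 ng would exceed the 2 µl above which EZ1 buffer reportedly inhibits preparation, risking gaps at the very breakpoints we seek.

Because that threshold is unverified, poor yields will prompt a comparison of eluate volumes against a bead-cleaned control. Only closed chromosomes will be scored for inversions.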